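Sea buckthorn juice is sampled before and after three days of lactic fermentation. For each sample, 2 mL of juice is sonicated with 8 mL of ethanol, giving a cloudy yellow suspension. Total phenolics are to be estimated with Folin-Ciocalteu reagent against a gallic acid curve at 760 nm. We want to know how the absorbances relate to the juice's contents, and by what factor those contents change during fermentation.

Let D be the dissolved reactive concentration and P the particle-associated concentration accessible to the reagent. With slope m, intercept b, total dilution F and scattering S, a simple model gives the blank-corrected absorbance as

A = b + m(D + P)/F + S.

Clarifying before the reaction, whether by membrane or centrifuge, removes both S and P. Clarifying afterwards removes S once P has produced soluble colour, leaving

D + P = F(A − b)/m.

The fraction lost by clarifying early is therefore P/(D + P), which can be roughly a fifth to a third despite sonication. The apparent fermentation ratio, D₃/D₀, equals (D₃ + P₃)/(D₀ + P₀) only if that fraction stays constant, which cannot be assumed.

It follows that you should resuspend, react completely, filter through 0.22 μm Nylon 66 and read promptly, matching treatment and timing for standards and blanks. Then divide the final concentration by the initial one.

This mechanism is probable rather than proven, and both terms include non-phenolic reductants. Estimate P by running both orders at both times, and test for dye binding using filtered and unfiltered reacted standards.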